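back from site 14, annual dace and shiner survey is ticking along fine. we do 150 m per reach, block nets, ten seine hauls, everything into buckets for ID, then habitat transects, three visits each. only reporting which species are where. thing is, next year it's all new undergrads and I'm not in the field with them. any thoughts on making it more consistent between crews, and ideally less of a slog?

Since you only report presence, I'd drop the block nets and cut the transects to a quick habitat checklist with photos. Keep the 150 m, ten hauls and three visits, as repeats cover for novice misses. Identify and release after each haul, ticking off species without counting.

Try that on a few reaches this season, alongside the full method, to check you get the same species. If underwater visibility is a metre or more, trial snorkeling there too, before netting. It saves hauling and often finds open-water dace that small seines miss. Shiners are less certain, so switch only if it finds yours and novices can identify them underwater, and note the change when comparing years. If the third visit rarely adds any species in your existing data, go to two.

Identification is where crews will differ most. Give them a one-page lookalike key, require a viewing-box or underwater photo of every species each visit, and check those weekly. Film a good haul now, specify haul length and habitat mix, and run a practice day before they start. Rotating crews between visits keeps one weak team from skewing a site.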